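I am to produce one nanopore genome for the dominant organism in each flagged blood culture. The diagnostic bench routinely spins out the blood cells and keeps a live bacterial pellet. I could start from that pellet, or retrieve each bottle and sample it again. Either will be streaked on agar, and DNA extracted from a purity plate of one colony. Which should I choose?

Most people would worry about missing a second organism, but I am asked only for the dominant one.

What catches my eye is a preparatory step ahead of a sensitive detector, since its leftovers can suppress the signal. Routine desalting of immune peptides, for instance, can carry detergents into a mass spectrometer and probably costs identifications that way. Likewise, removing host cells from flagged broth can give DNA that kills nanopores, probably through carryover, for only about 1.6-fold more data. If I were sequencing broth, I would extract it untreated with an inhibitor-removal kit, bead-clean below an A260/230 of 2.2, and discard human reads computationally.

But residue has to reach the extract, and my DNA comes from cells grown afresh, two plates later. The spin contributes nothing to that tube. I will streak the existing pellets and extract as usual.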